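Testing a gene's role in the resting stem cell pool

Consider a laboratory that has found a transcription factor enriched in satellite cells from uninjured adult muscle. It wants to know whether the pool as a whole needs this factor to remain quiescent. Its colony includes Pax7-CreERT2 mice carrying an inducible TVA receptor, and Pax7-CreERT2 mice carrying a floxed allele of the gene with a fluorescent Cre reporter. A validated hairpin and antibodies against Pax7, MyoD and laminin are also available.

Most investigators would begin with a conditional knockout, and here they would be right.

Delivery becomes a difficulty when a gene must be silenced with a virus. RCAS favors dividing cells, which tempts researchers to injure the muscle and thereby destroy the quiescence under study. The alternative is to give TVA-expressing mice concentrated RCAS by tail vein on three successive days, which can mark enough satellite cells without damage. At three weeks, control-labeled cells should be over 95% Pax7+ and under 5% MyoD+, making increased MyoD and fiber labeling informative. Results differ among laboratories, so anyone using that route should first measure the labeled fraction of Pax7+ cells.

This laboratory already has a floxed allele, and its question concerns the entire pool. Cre recombination does not require division, whereas viral labeling may reach only a subpopulation. The standard procedure therefore applies.

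1. Choose adults with two floxed alleles, together with matched controls carrying Cre and the reporter but wild-type copies of the gene.
2. Give both groups the same tamoxifen course, and leave their muscles undisturbed.
3. Confirm gene loss in sorted satellite cells from a subset of animals, since reporter expression alone does not prove deletion.
4. Supply EdU during the following weeks to record entry into the cell cycle.
5. Collect muscle at a preset time, such as three weeks, and fix it immediately.
6. Stain sections for laminin with Pax7 or MyoD, and detect EdU. Score each marker among reporter-positive single cells, and count reporter-positive fibers across whole sections.
7. Compare the groups, treating each mouse as one replicate.

Increases in MyoD, EdU incorporation and labeled fibers support a loss of quiescence. Total Pax7 counts are insufficient because they can hold steady during activation. If controls show substantial MyoD, look for unintended damage before interpreting the knockout.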